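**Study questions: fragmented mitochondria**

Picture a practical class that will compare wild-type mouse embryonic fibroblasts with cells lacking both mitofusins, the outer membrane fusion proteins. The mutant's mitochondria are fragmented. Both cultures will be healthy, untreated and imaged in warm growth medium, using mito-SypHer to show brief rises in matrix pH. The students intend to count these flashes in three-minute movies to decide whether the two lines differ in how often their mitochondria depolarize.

**1. When does a shortage of flashes give a false impression?**

It does so when depolarizations occur without a visible pH rise. Removing the inner membrane fusion protein OPA1 from mouse embryonic fibroblasts makes flashes nearly undetectable, while depolarizations carry on at around their normal frequency. Reports from different labs conflict, so people using that knockout should image potential and pH together and measure the fraction of depolarizations that flash.

**2. The class's mutant also cannot fuse its mitochondria. Does the same concern apply?**

It does not. These cells lack the mitofusins and retain OPA1, and failure to fuse is not enough to separate the two signals. Flash counts follow depolarizations in unstressed mouse embryonic fibroblasts, whether they are wild type or lack the mitofusins. The class is also adding nothing that induces cell death.

**3. How should the students proceed?**

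They should score both lines by the same criteria, divide each cell's count by three minutes, and compare those rates as their measure of depolarization frequency, just as they intended.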